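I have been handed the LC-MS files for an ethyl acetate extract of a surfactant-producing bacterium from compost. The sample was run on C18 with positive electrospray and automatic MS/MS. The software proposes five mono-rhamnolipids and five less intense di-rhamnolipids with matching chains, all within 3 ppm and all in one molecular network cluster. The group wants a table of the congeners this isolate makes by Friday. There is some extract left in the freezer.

Ordinarily I would accept every ion with the right formula and sensible sugar losses, but that only tells me what reached the analyzer. Electrospray can apparently add rhamnose to a mono-rhamnolipid as well as strip it from a di-rhamnolipid. The resulting ion can pass both checks and join the network, so my ten entries might be five compounds. Keeping only the heavier ions as parents could be worse, because I might delete every real product.

First I need to overlay extracted ion chromatograms for each pair with identical chains and a gap of 146.0579 Da, starting with sodiated Rha-C10-C10 and Rha-Rha-C10-C10 at m/z 527.3191 and 673.3770. This matters most. A real di-rhamnolipid normally elutes earlier, and I will count both only if each has its own peak. If the weak heavy ion appears only with the apex and shape of the dominant light one, I have one compound, provisionally the mono-rhamnolipid. Seeing that across the pairs and in a second separation would make me more confident.

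Intensity cannot prove the direction, so I will run both standards. They will show whether our gradient resolves a real pair and which retention time my peak matches. I will also see whether pure mono-rhamnolipid, at a similar concentration, produces the heavy ion here. That control matters because the evidence for addition is thin and the mechanism is inferred. Failing standards, I can purify the peak for HSQC, where one rhamnose gives one anomeric correlation near 4.6–4.8 ppm and 99–100 ppm, though traces could escape notice.

Dilution should preferentially weaken an ion made from two molecules, but that is only support. Lowering the cone voltage could preserve either kind of heavy ion.

Then I will assign chains from the accepted compounds' MS/MS. Losing 170.131 Da means a terminal saturated C10, with the other chain following by difference. My table will say "putative" wherever I lack a standard or NMR and list coeluting partners as probable source artifacts. I will not claim that the isolate cannot make di-rhamnolipids.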